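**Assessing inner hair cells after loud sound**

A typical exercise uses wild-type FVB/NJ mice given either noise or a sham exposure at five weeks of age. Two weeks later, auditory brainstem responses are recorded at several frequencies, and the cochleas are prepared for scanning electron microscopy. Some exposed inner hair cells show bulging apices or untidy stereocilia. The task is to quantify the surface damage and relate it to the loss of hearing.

Begin by deciding what an undamaged cell should look like. In FVB/NJ mice, this depends on age at fixation. By about four months, normal cuticular plates can be enlarged and knobbed, and telling them from swollen plates calls for controls of that age and sections through the plate. The change is known from a single colony, and its exact onset is uncertain. These animals, however, were fixed at seven weeks, within the period when plates look regular. The familiar young adult appearance is a valid standard, and routine scoring can proceed.

1. Locate the cochlear regions corresponding to the tested frequencies. Photograph the same regions in exposed and sham ears at a consistent angle, because tilt alters apparent area.

2. Use the sham images to write down the normal range of apical size, plate contour, and bundle arrangement. Then conceal the group labels.

3. Examine every clearly visible inner hair cell in each field. Record apical area, any bulge, and any bundle fusion or disarray as separate entries. Tally missing cells on their own.

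4. For each animal and region, divide the number of cells with abnormal plates by the number examined. Repeat the calculation for bundles, and compare groups using animals as the replicates.

5. At each frequency and a fixed sound level, calculate percentage amplitude loss as 100 × (1 − exposed amplitude / mean sham amplitude).

6. Plot the plate fraction and the bundle fraction separately against that loss. A combined score could hide a relationship, since plate swelling and bundle damage need not follow hearing equally well.

An excess of bulging apices over the sham level can be attributed to the exposure. Neither an older reference series nor transmission electron microscopy is required for that conclusion.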